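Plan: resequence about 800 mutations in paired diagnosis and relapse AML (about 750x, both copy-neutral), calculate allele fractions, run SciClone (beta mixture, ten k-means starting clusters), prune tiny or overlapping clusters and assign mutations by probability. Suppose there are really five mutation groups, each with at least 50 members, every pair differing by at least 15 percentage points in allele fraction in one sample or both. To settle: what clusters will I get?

If I imagine getting a tidy but wrong set of clusters, I would first suspect that the model had imposed it. Ten starting clusters might leave real groups split, or the beta distribution might fit poorly enough to merge them. Good coverage and confident assignments would not necessarily reveal either problem.

So I compare noise with separation. At 750x, the sampling standard deviation of an allele fraction is about 1.8 percentage points at 50%, and about 1.1 at 10%. A 15-point gap is therefore at least eight standard deviations, with the midpoint four away from either centre. Even if library preparation doubled the scatter, only a few percent of mutations in the closest groups would cross that boundary. Because I fit both samples together, separation in just one is enough.

With clouds that distinct, any reasonable mixture distribution should find much the same structure. Ten starting clusters comfortably exceed five, and the variational fit tends to empty redundant components, with overlap pruning as a further safeguard. The starting count would matter if it were below five or the groups ran together, and neither applies.

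Could pruning discard something real? Fifty of 800 mutations is about 6%, well above the usual cutoff for a tiny cluster, and these groups hardly overlap. Copy-number changes, which could otherwise shift one clone's mutations into a false cluster, are excluded by the copy-neutral samples.

I expect five clusters matching the five true groups, with centres within roughly a percentage point of their true allele fractions and nearly every mutation correctly assigned. A few poorly covered or mismapped sites may be ambiguous or outlying. Groups specific to diagnosis or relapse will sit along the corresponding axis, and reasonable changes to the distribution or starting count should leave the result essentially unchanged.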